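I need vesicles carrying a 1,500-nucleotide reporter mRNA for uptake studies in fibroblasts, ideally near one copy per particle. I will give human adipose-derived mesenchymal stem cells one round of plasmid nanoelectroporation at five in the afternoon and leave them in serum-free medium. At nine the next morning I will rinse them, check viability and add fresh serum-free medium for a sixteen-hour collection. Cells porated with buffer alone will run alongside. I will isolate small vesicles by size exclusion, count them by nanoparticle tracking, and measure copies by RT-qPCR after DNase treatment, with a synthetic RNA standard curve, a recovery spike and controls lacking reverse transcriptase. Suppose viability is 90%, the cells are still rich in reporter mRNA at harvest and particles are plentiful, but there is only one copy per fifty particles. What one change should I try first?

One copy per fifty particles leaves me fiftyfold short, so I am looking for a large effect. Poor delivery or transcription is hard to square with cells that are rich in reporter mRNA, and 90% viability argues against a failing culture. More plasmid or a stronger promoter would mostly add to a supply that already looks ample.

Could the ratio be wrong? The recovery spike accounts for extraction losses and inhibition, and the RNA standards cover reverse transcription. Leftover plasmid would raise the apparent copy number, and I control for it anyway. Nanoparticle tracking does count things other than vesicles, but with serum-free medium and size exclusion, I doubt that contaminants outnumber vesicles fifty to one. Nor is a 1,500-nucleotide RNA too large to fit inside one.

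That leaves the question of which vesicles I collected. My collection runs from sixteen to thirty-two hours after poration, and everything released earlier goes out with the morning rinse. Poration briefly injures membranes and admits calcium, which triggers repair, exocytosis and vesicle shedding, while plasmid transcription can begin within hours. Stimulated release and fresh transcript are therefore most likely to overlap during that first night. By morning, recovered cells could be releasing plenty of ordinary vesicles, which rarely carry any given mRNA, while keeping abundant reporter in their cytoplasm. That would produce all of my observations. The transcript might instead load poorly at all times, but fixing that means engineering a packaging system, whereas testing the timing needs only medium that I now discard.

Early medium will contain more RNA leaked from damaged cells, so I would count only copies that survive RNase unless detergent is present. It will also contain more plasmid, which my existing controls should reveal. I think an improvement is more likely than not, though I am much less sure of reaching one copy per particle.

My first change will be to collect the sixteen hours immediately after poration, harvesting at nine the next morning.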